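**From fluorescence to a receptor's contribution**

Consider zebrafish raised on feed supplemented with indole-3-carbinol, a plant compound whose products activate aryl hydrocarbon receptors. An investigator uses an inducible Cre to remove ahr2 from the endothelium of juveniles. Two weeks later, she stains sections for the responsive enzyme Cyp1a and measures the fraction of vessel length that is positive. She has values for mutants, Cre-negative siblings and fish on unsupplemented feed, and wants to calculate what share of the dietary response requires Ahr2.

Start with what contributes to the signal, assuming that the contributions roughly add. Let B be the baseline, I the induction in controls, and d the fraction of that induction requiring the receptor. Controls show

C = B + I.

The mutants ate the supplement while they still had Ahr2. They may therefore carry an extra amount, L, left from that period:

K = B + (1 − d)I + L.

The obvious estimate of dependence is then

1 − (K − B)/(C − B) = d − L/I.

Any leftover expression is counted as receptor independence. If L were half of I, a wholly dependent gene would appear only half dependent. More fish cannot remove this bias. Waiting helps only if L fades quickly, and diet-induced expression can persist for weeks. Permanently removing the supplement also fails, because I vanishes and leaves nothing to compare.

We need L near zero and I large, which fixes the order of work:

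1. Confirm in normal fish that withdrawing the supplement lowers Cyp1a and restoring it brings Cyp1a back.
2. Raise both genotypes on matched feed without the inducer, and check that staining is low. This prevents L from building up.
3. Give both the Cre-inducing treatment, and verify receptor loss in the mutants.
4. Only then supply the supplement, keeping some fish of each genotype without it. Feed until controls match continuously supplemented fish, which recovers I.
5. Collect and stain all four groups together, scoring strong and weak staining separately.

Writing K₀ and C₀ for the unsupplemented signals, we obtain

d = 1 − (K − K₀)/(C − C₀).

This d describes induction, and maintenance of established expression could follow other rules. The practical support is narrow and comes from mouse immunostaining, where survival of old protein is a plausible but unmeasured explanation. L might be small for fish Cyp1a, so use the first step to establish the timing.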